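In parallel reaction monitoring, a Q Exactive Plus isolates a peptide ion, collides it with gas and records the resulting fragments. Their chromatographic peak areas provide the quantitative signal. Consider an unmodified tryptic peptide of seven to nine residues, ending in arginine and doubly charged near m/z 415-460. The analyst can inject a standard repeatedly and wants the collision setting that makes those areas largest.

Signal reflects fragments formed minus fragments broken further, and energy drives both processes. A short peptide with a mobile proton probably cleaves so readily that losses dominate early. Experience, though limited, places the best direct energy at 10-12, about half the conventional 27 × (m/z ÷ 500) × 0.9. Searching near that conventional value therefore samples only the falling side.

Because the instrument stops at 10, the rising side may be inaccessible. Start at 10 and add 2 per injection until signal clearly declines. If it only declines, report an instrument-limited maximum.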